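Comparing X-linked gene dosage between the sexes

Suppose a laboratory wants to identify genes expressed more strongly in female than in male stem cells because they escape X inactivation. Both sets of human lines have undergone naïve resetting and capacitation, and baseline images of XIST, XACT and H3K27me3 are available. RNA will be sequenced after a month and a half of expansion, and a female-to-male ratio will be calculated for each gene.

These ratios reflect escape only if the inactive X survives expansion, since eroded silencing mimics escape. Grow all lines in E8. The Wnt-inhibiting medium XAF seems a natural sequel to capacitation, but female cells can lose XIST in it over this interval.

Before sequencing, count female nuclei missing both XIST and H3K27me3 domains, and restart from early stocks if that fraction keeps climbing. Biallelic XACT alone is no reason for exclusion, as it can outlast inactivation. Because evidence for E8 is sparse, verify candidates by nascent RNA-FISH in nuclei retaining XIST.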